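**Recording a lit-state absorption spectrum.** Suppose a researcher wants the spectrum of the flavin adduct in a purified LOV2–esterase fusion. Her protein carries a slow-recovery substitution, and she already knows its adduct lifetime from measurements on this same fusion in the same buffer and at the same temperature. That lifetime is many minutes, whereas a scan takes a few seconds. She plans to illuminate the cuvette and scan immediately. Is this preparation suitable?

A hasty scan, taken before photoconversion is complete, would mix dark-state absorption into the lit spectrum. She should therefore illuminate until the band near 450 nm stops falling.

Recovery mutations need screening when a fusion must control activity, because they can cause dark activity and published rates may not predict enzyme shutoff. Those effects vary between labs and should be checked in the fusion concerned. Here, however, absorbance reports the adduct directly, its lifetime is known in this protein, and esterase activity is irrelevant. She should blank against buffer, illuminate, and scan as planned.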